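Dear colleague,

Nanovials are tiny open containers designed to catch the antibody secreted by one cell. While they are being loaded, antibody can float over from other cells, and a silent occupant gets the credit. Immunologists prevent this with a soluble blocker.

People who follow injected cells by PET find that the radioactive metal tag outlives dying cells and collects in bone. They give a binding drug to flush it out. Both have learned that a signal can linger where its source is missing, which brings me to your plan.

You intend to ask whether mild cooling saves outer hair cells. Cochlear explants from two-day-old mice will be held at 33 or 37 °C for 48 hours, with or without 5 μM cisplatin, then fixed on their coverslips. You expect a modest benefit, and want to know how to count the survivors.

You will be tempted to count hair bundles. They are your lingering signal, and any that outlast their cells will swell your totals, perhaps unequally at the two temperatures. You cannot block or flush them away, so you must check each one.

Cisplatin normally leaves some 7% of hair cells decapitated at this exposure. Gentamicin leaves about 2%, which is why its users can manage with bundles. Please pair phalloidin with a myosin VIIa antibody, focus down plane by plane, and admit only bundles that sit on their own cell bodies. Compare that count with the drug-free count at the same temperature.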